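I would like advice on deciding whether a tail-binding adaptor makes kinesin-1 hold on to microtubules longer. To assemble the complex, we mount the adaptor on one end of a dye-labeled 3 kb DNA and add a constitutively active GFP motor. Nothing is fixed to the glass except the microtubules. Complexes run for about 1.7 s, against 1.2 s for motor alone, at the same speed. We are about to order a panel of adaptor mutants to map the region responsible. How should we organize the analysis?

Durations like these arise when a camera follows a spot until it diffuses away, so one track can contain several attachments. A motor that releases and rebinds within a millisecond appears never to have left. Attaching 3 kb of DNA cuts its diffusion coefficient around tenfold, which should make such returns more common. The DNA alone could therefore add roughly 35-50%, enough to account for your difference. Negligible drag and normal speed do not rule that out.

Hold the mutant order until you have done the following.

1. Couple the motor directly to the same DNA without adaptor. This is the comparison that tells you what the adaptor contributes. If possible, also prepare motor with adaptor but no DNA.

2. Image everything in one buffer, with bleaching times, recordings and filaments long enough for the tail of a 2.4 s mean.

3. In each chamber, separate runs that colocalize with DNA from those that do not. Uneven assembly would otherwise masquerade as a difference between constructs.

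4. Impose one minimum duration throughout, fit the means, and bootstrap each cargo-to-bare ratio.

5. For the DNA-only construct, solve τ_cargo = τ_bare/(1 − p) for p, the probability that cargo replaces an escape with an undetected return. This treats gaps as brief and intrinsic detachment as constant. An excellent exponential fit is compatible with such returns.

6. Confirm matching speeds, and check that neither DNA nor adaptor-DNA binds microtubules by itself.

7. Shorten the DNA or raise the salt. The rebinding explanation has only indirect support, but it predicts a smaller ratio.

8. Bootstrap the ratio of adaptor-DNA to DNA-only durations. Proceed with mapping if it is convincingly above one, and keep the DNA length fixed across mutants.

Should you move to anchored DNA under load, leave this factor behind. Recoil makes detachments visible as backward slips, down to your spatial resolution. Report the bare-motor duration alongside any loose-DNA baseline.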